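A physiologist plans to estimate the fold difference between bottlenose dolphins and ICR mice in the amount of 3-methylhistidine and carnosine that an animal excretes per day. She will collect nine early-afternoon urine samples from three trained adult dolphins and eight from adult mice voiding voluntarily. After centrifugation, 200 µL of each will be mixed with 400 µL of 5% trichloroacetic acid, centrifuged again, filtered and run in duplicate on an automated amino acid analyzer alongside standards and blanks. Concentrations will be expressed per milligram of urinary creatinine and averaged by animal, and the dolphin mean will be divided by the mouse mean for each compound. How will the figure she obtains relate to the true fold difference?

Let's start at the source. Both compounds come from muscle and food. Carnosine can be hydrolysed before reaching urine, and the dolphins' fish supplies a dietary load, but both processes are part of true excretion. Afternoon sampling could misrepresent the daily average, perhaps by a factor of a few, since the dolphins have probably been feeding while the mice are resting. Mice also excrete some 3-methylhistidine in acetylated form, which we miss without hydrolysis if we want the total.

In the tube, both free compounds stay soluble in trichloroacetic acid and pass the filter. The threefold dilution is shared, so it cancels.

Then we divide by creatinine. Daily excretion equals the compound-to-creatinine ratio multiplied by daily creatinine output, and we have left that second term behind. Her comparison works only if a dolphin and a mouse excrete equal amounts of creatinine per day. Marine physiology and diet might shift output per kilogram modestly, but body size overwhelms that. Roughly, a 200 kg dolphin excretes a few grams daily, and a 35 g mouse around half a milligram.

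So her figure will understate the true dolphin-to-mouse ratio per animal per day by several thousandfold, roughly three to four orders of magnitude. Equal creatinine ratios would actually mean that the dolphin excretes thousands of times more. We need to multiply her result by the dolphin-to-mouse ratio of daily creatinine output, measured by timed collection or explicitly estimated. Otherwise, she should report it only as a difference per milligram of creatinine.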